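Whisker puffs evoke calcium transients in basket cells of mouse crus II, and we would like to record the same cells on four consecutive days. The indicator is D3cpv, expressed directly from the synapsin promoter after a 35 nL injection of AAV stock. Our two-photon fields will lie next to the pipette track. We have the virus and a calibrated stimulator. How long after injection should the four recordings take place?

Record on days 5–8 after injection, and give mannitol (15%, 30 mL/kg intraperitoneally) 15 minutes before the virus.

This follows from how the signal arises. Nearby interneurons accumulate indicator quickly and are bright by days 3–4, which sets the earliest start. Later their axons bleb, and death follows within 2–4 days, which sets the finish. They may remain usable until about day 6, or about day 12 with mannitol, possibly because it disperses the virus. The customary three-week wait misses both limits.

Allowing for variation gives a deadline D of day 5 without mannitol or day 10 with it. Since n sessions spaced s days apart span (n − 1)s days, the latest start is D − (n − 1)s.

Without mannitol, 5 − 3 = day 2, before the cells are bright or the mouse has recovered. With it, 10 − 3 = day 7, so starting on day 5 leaves two spare days. Habituation must therefore precede surgery.

D rests on little evidence. Take pilot stacks every two days from day 3, and place it two to three days before the first beading, swelling or loss.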